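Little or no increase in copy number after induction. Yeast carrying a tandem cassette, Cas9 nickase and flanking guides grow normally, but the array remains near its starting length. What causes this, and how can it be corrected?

The likeliest cause is a nick that is inefficient or badly placed. Expansion needs a replication fork to copy the array and then collapse just beyond it, so that the broken end can invade an earlier repeat. Normal growth does not show whether nicking occurs.

1. The guide position or strand is wrong. Check local origins, then test three or four guides individually, covering both strands, in unique DNA within a few hundred base pairs of the end where forks exit. D10A nicks the strand paired with the guide.
2. Nickase or guide expression is poor. Confirm the protein by western blot and maintain plasmid selection. For GAL induction, pregrow in raffinose and use 2% galactose without glucose.
3. The cells have divided too few times. Dilute daily for 20 to 30 generations, because expansion requires replication.
4. Both nicks are strong, as when one efficient target sits on both flanks. This can stall expansion, possibly because simultaneous breaks prevent productive repair. Measure expansion with each flank nicked alone in your construct, then pair the strong guide with a different, moderate or weak one.
5. The host cannot perform break-induced replication. Check that RAD51, RAD52 and POL32 are intact, and omit nicotinamide.

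The quickest check is to express each guide with inducible wild-type Cas9. Heavy killing indicates a working guide and points to placement, pairing, nickase expression or repair. Also measure about a dozen colonies, since bulk qPCR can hide a few expanded clones.

If active guides fail both alone and in unequal pairs, insert an origin within the repeat unit or on the side opposite the nick, or move the array beside an efficient early origin.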